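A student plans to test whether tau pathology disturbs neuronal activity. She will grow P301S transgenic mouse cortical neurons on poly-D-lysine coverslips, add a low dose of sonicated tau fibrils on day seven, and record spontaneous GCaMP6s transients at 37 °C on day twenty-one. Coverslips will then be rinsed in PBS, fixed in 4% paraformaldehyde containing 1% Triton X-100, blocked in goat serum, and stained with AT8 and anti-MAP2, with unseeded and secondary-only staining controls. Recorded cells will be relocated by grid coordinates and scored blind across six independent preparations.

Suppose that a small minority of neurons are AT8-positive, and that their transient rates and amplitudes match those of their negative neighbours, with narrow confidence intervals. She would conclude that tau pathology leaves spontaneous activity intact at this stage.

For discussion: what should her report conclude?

The meaning of this match depends on what separates a positive neuron from a negative one, and on whether the recording could reveal a difference. GCaMP6s decays over roughly a second, while spikes within a burst arrive tens of milliseconds apart, so fine firing patterns are blurred. That limits the claim to calcium transients without invalidating it. The scarcity of positive cells is also tolerable, given the narrow intervals, and fourteen days is a reasonable period for seeded aggregates to form.

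Fixation matters more. Triton at 1% is roughly sixty times its critical micelle concentration and opens membranes within seconds, whereas formaldehyde needs minutes to immobilise proteins. A free protein can diffuse across a cell body in seconds. When the two reagents are applied together, much of the soluble tau should therefore escape, including phosphorylated tau and probably small oligomers, while large aggregates remain. AT8 then marks detergent-resistant inclusions rather than all abnormal tau.

The negative neighbours carry the same P301S transgene and encountered the same fibrils, so many may have contained abnormal soluble tau during recording. Some labs find that extraction masks widespread seed-induced AT8 staining, while others do not. If that tau disturbs activity, both groups could be equally affected and match closely. Shared network bursts would pull their rates together further. The staining controls cannot resolve this, because unseeded coverslips undergo the same extraction and the secondary-only control measures background. Nor would good MAP2 staining show that soluble tau was retained, since a cytoskeleton-bound fraction can survive extraction.

Her report should make the narrower claim that, among surviving neurons in seeded P301S cultures at day twenty-one, those with detergent-resistant AT8-positive inclusions had transient rates and amplitudes similar to those without. Before making any broader claim, she should record sister coverslips, including unseeded and non-transgenic cultures, and fix them before permeabilising. Substantial loss of soluble tau is very likely under her protocol. Whether that tau alters activity remains unknown, so the original conclusion risks treating affected neighbours as a healthy baseline.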